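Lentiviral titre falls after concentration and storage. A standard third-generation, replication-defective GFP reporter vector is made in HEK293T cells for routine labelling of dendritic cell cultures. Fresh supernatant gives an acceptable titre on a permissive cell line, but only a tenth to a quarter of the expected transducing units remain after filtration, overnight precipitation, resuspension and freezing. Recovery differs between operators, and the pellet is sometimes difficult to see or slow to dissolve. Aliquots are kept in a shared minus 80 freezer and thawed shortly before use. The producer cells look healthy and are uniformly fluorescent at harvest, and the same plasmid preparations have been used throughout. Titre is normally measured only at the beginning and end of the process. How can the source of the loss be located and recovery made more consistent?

The likeliest loss is an incompletely recovered or resuspended pellet, given the operator variation. Split one harvest between two operators and sample after each step, keeping the discarded supernatant. Titre together and compare total transducing units.

1. If the loss follows precipitation, mark the pellet position, standardise the spin and aspirate gently. Soak in cold buffer for 30 to 60 minutes before pipetting without foaming. Activity in the discard indicates incomplete precipitation or a dislodged pellet.
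2. If it follows freezing, use single-use aliquots with 5 to 10% sucrose, stored at the back of the freezer.
3. If it follows filtration, clarify first and use 0.45 µm PES filters.

Calculate titres from wells with 2 to 20% GFP-positive cells, since saturation mimics loss. Around 50% overall recovery is reasonable. If pellets remain troublesome, try 100 kDa centrifugal ultrafiltration.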